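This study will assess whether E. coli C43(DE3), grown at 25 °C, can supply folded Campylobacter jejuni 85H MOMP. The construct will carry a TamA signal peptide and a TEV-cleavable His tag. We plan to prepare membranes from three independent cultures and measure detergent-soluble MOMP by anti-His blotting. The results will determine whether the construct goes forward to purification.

The primary outcome will be the share of MOMP extracted from untreated total membranes by 5% Elugent, chosen because it permits TEV cleavage. After overnight extraction at 4 °C and one hour at 100,000 × g, we will blot equal shares and divide the supernatant signal by the combined supernatant and pellet signals.

We will omit conventional sarkosyl pre-extraction. Although it suits native C. jejuni membranes, recombinant MOMP afterwards remains insoluble in SB3-14, LDAO and octyl-POE, which could be mistaken for misfolding. The construct will advance if direct extraction supplies enough protein for purification and folding tests.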